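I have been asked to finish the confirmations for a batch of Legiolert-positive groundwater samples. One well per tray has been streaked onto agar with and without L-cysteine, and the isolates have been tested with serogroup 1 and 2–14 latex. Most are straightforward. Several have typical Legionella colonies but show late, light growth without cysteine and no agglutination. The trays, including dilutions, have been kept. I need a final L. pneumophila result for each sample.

First, I will record those several isolates as "presumptive L. pneumophila, identification pending." Some environmental strains both grow weakly without cysteine and fail to agglutinate, so rejecting them would risk an undercount. Restreaking cannot decide the question, because the growth can persist on fresh agar. Without species-level testing, they will have to remain presumptive.

Next, I will work directly from well fluid, which avoids days of further isolation. I will centrifuge 1 mL for two minutes at 13,000 × g, take up the pellet in 200 µL of water, and heat it for ten minutes at 95°C. Each 10 µL mip qPCR gets 1 µL.

As an alternative, or for conflicts, I can run duplicate MALDI-MS on a colony or a washed, extracted pellet. At least one score must exceed 2.00, and "no identification" leaves the question open.

Identification by either method lets me report confirmed L. pneumophila, with the atypical findings noted. If mip is positive and the serogroup 1 marker srkA is negative, I will report non-serogroup 1.

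When a well does not confirm, I will try the other positive wells and positive dilution trays, since competing organisms may interfere at larger sample volumes. I will call a false positive only if those also fail, ideally with MALDI-MS naming a cross-reactor such as Stenotrophomonas maltophilia.

For counts above an action level, I want both methods to agree. I will check the latex positives too, since latex can wrongly indicate serogroup 1. Wherever our prescribed method requires cysteine dependence, that result goes beside the species identification.

The pattern alone proves nothing, and qPCR does not itself show viability. The evidence comes from one region's groundwater, possibly from a single strain, and does not extend to negative trays or other waters. I will tally our own confirmations to learn how often it happens here.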